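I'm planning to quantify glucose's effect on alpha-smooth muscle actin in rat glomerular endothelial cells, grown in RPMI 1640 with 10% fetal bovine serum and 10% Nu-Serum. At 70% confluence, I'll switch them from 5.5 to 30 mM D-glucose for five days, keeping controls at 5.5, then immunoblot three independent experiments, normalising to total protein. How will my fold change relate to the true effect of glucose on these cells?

My first thought is that adding 24.5 mM glucose also raises osmolarity by roughly 8%. Could that drive the actin response? It would have to induce a sizeable, sustained change in protein, yet cells generally correct such modest shrinkage quickly, and glucose enters endothelial cells, reducing its effective osmotic pull. Over five days I would expect glucose metabolism and downstream TGF-beta signalling to matter more. An osmotic contribution is possible, but probably minor. A parallel dish with 5.5 mM glucose plus 24.5 mM mannitol would measure it.

Next I wonder whether the controls really stay at 5.5 mM. Standard RPMI contains about 11 mM, so I take the stated concentration to mean a glucose-free base adjusted with the supplements in mind. Near-confluent cells could consume much of that in five days without feeding, but ordinary medium changes every day or two in both arms should keep the contrast intact.

I also consider the serum and Nu-Serum, whose growth factors and hormones could shift basal alpha-smooth muscle actin. Both arms receive them for the same time, so they set the conditions under which the effect is measured without creating a difference themselves. Total protein is a sensible denominator, since cytoskeletal loading controls might change.

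I would expect your fold change to be a reasonable estimate of the effect of raising glucose from 5.5 to 30 mM in this medium, provided the bands are in the linear range. Most of it is likely to be glucose-specific, and the mannitol arm would let you state that explicitly.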